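# Testing whether exosomes affect tumour cell migration

## Simple addition can miss an effect

In paediatric glioma spheroids, whose cells release exosomes of their own, adding exosomes from another clone of the same tumour does not detectably change migration, even over a week. Yet GW4869, a drug that reduces exosome release, slows migration within two to three days. In diffuse midline glioma clones slowed this way, the same concentration of donor exosomes partly restores migration. The usual experiment of adding exosomes to untreated cells can therefore dismiss a preparation that is active when secretion is suppressed.

A possible reason is that the recipient's own exosomes already saturate the response. Alternatively, GW4869 may slow cells through its wider effects on lipid metabolism, which lipids or proteins in the preparation then offset. Either way, rescue shows that the preparation supports migration in inhibited cells. It does not show that exosomes drive migration in untreated ones.

## Suppress secretion and add exosomes back

Run four groups side by side: DMSO vehicle or GW4869, each with and without donor exosomes. Keep the inhibitor present, image daily and normalise migrated area to each spheroid's starting area.

Conditions that work for spheroids on Matrigel are 10 µM GW4869 and exosomes at 10 µg of protein per mL, added again every one to two days. Use a drug dose that lowers vesicle release while preserving viability in your cells, and expect variable, incomplete suppression.

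Judge rescue by comparing GW4869 plus exosomes with GW4869 alone. Recovery is partial, so failing to regain the untreated level is not a negative result.

## Beyond diffuse midline glioma

Rescue is known for migration in cultured sibling clones of a diffuse midline glioma, in serum-free medium with growth factors. It isn't established for invasion, other tumours, other media or unrelated donors and recipients.

In a new system, compare the migration gained from donor exosomes with and without GW4869. A mock isolate from medium never exposed to cells is a sensible no-exosome control. A clearly larger gain under the drug means that simple addition misses a conditional effect.

If simple addition already gives a clear response, it is enough. Otherwise, when recipients make their own exosomes, include suppression and add-back before calling donor exosomes inactive.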